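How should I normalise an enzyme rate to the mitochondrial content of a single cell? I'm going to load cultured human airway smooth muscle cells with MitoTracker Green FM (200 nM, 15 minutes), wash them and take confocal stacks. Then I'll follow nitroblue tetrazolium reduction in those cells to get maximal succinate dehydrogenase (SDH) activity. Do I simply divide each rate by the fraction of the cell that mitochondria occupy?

Your rate comes from coloured formazan accumulating in a cell that has already been through staining, so it carries any effect of that staining. In these cells, the loading you describe lowers maximal SDH activity, even with extensive washing and an artificial electron carrier. You would be dividing a depressed rate by volume, with no established factor to correct it.

Label with matrix-targeted GFP, which does not detectably change their activity. Give CellLight Mitochondria-GFP at the manufacturer's dose in growth medium for 24 hours at 37 °C, wash with PBS, and withdraw serum for 48 hours. Expect about 60% of cells to be labelled.

Image evenly labelled cells in 0.5 µm slices, deconvolve and threshold, and divide mitochondrial volume by cell volume. Then record optical density at 570 nm during the reaction, excluding the nucleus, and fit roughly the first eight minutes. The rate in M/min is (ΔOD/min)/(26,478 M⁻¹ cm⁻¹ × optical slice thickness in cm). Divide this by your volume fraction.

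GFP gives higher volume fractions than MitoTracker Red, so use GFP for every group you compare.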